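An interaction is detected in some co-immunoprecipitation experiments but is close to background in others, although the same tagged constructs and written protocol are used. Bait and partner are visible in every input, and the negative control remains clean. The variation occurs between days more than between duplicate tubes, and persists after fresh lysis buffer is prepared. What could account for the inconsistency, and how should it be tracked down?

My best bet is that the cells differ from day to day. Duplicates agree and fresh buffer hasn't helped, which points to something shared by a whole experiment. I'd consider these causes in order:

- Cell state may be changing the interaction. Confluence, time since feeding and passage number all affect signalling and localisation. Seed counted cells, and fix the feeding and harvest times.
- Handling may be stripping a weak complex. Bigger experiments mean longer washes and warmer tubes. Use three timed, ice-cold washes totalling under ten minutes, in small batches.
- Expression or bait capture may vary more than it appears. A visible input can hide severalfold differences, especially if saturated. Use one plasmid prep, keep the lysate concentration and bead lot constant, and quantify partner relative to captured bait.
- A required modification may be lost after lysis. Add phosphatase and protease inhibitors just before use, and keep the time from harvest to beads constant.

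First, rerun any saved inputs and eluates from good and bad days on one gel. This exposes blotting variation, expression differences and poor bait recovery. Check your notes for operator, tube number and confluence too.

Then separate the cells from the procedure. Snap-freeze a large batch of transfected cells as identical pellets, and confirm that one gives the interaction. On three different days, process one alongside a fresh harvest. If the reference holds steady while the fresh samples vary, the cause lies in culture, transfection or harvest. If both rise and fall together, it lies in the IP or detection.

Follow up by deliberately exaggerating the suspect variable, comparing 50% with full confluence, or quick washes with ten-minute soaks. Keep using a reference pellet in each run so that failed days are recognisable.

If the complex is simply too labile, crosslink intact cells in PBS with 1 mM DSP for 30 minutes at room temperature and quench with 20 mM Tris. Keep reducing agents out until elution, and crosslink the negative control too.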